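A drug that raises the amount of HIV's main structural protein outside cells would seem to be boosting particle release. It may be shutting release down. Unassembled protein probably leaves the cells too, and the assay counts it all. Any total can exaggerate one ingredient when others feed into it.

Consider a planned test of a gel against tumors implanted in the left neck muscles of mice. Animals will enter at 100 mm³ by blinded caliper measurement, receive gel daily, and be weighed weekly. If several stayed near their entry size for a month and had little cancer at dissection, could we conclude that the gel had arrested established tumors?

We could not yet. Calipers grip muscle along with any growth inside it, much as the assay gathers loose protein along with particles. Those mice may never have had substantial tumors, and the gel would get credit for holding normal tissue steady.

For the neck, this remains a suspicion, testable by measuring unimplanted animals blind. In the mouse cheek, a reading near 100 mm³ can mean almost no tumor, even when repeated. To claim arrest, image before treatment, for instance by automated comparison of left and right sides on CT, and enroll only tumors above the imaging floor. Without scans, randomize on a fixed day and compare later sizes against controls, making no claims about change from baseline.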